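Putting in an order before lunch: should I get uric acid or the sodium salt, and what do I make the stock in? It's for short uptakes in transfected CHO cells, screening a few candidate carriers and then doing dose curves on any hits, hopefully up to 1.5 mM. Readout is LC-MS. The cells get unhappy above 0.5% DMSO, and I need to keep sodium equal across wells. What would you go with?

Get the free uric acid, at least 99% pure, and make the stock in NaOH. That avoids DMSO, and the added sodium is easy to match. The sodium salt dissolves too poorly in water to give a useful concentrated stock.

1. Make 25 mM uric acid (4.2 mg/mL) in 0.1 M NaOH, vortexing or briefly sonicating until clear. Prepare it fresh each day and dilute promptly, because urate degrades in alkali.

2. For 1.5 mM, use 0.6 mL of stock per 10 mL final volume in warm uptake buffer containing 20 mM HEPES. Bring it back to pH 7.4 with dilute HCl while stirring, since overshooting can precipitate the urate.

3. Make a matching blank with the same volume of 0.1 M NaOH, also adjusted to pH 7.4. Both now contain 6 mM extra sodium, so mixing them gives every dose at equal sodium.

4. Screen at about 100 µM for five minutes alongside mock-transfected cells. For hits, find the linear time window, then run about eight concentrations from 10 µM to 1.5 mM.

The top doses are supersaturated at physiological sodium, so keep them at 37°C and make them just before use. On the first run, spin an aliquot after your longest working delay and measure the supernatant by LC-MS. If it reads low, shorten the delay or stop at the highest concentration that holds.

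If a hit needs the full range, 1.5 mM is workable in sodium-matched buffer with 20 mM CAPS at pH 10. SVCT1 tolerates this for five minutes, but your carriers may not. Use it only if cells stay intact and mock-subtracted uptake at 10 µM matches that at pH 7.4, and report the constants as pH 10 values.

If you want a sodium-free condition, make the stock in KOH and match potassium instead. Dissolving directly in warm buffer also works for low screening concentrations, but it is slow.

Add 15N2-labelled uric acid to today's order as your internal standard, and put it in the extraction solvent. Include wells without added urate to measure the cells' own background.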